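An overall figure can hold steady while one of its ingredients changes greatly.

In a suspension of drug nanocrystals, large needles can grow, probably fed by dissolving fines, while average size barely moves. The reading reflects the abundant small particles, so formulators also use a microscope.

In zebrafish embryos, editing of an injected plasmid looks weak in whole-embryo DNA, probably because untouched cytoplasmic copies dilute the edited nuclear ones. Isolating nuclei exposes it. In both cases, the informative fraction needs its own measurement.

Exercise.

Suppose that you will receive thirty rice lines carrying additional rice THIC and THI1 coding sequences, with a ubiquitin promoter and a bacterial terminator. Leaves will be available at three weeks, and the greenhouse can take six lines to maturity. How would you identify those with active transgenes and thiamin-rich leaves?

Solution. The plant already makes the transcripts being added, so an assay recognising both would blend the new contribution into the old. Transgenic RNA is the counterpart of the needles or edited plasmids, and native RNA is the bulk. If that bulk also shrinks, good lines could appear inactive.

In Arabidopsis with both transgenes, totals can remain near normal despite a more than tenfold gain in free thiamin. The native genes are apparently turned down, even THI1, which has no repressing riboswitch. In rice this is only a suspicion.

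No physical separation is needed. Target each transgene across the junction with the transcribed part of its terminator, and confirm that untransformed rice is negative. Assay native-only untranslated regions to test for repression. Choose the six by transgenic RNA and by separate LC–MS/MS values for free thiamin and its two phosphates.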